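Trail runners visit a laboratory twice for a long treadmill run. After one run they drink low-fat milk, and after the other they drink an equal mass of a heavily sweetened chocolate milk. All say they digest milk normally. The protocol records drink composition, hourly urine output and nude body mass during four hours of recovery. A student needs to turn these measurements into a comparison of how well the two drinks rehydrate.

Follow the water from the cup. Equal masses of these drinks contain different amounts, so first subtract the solids.

Swallowed water must then be absorbed before it can become urine. Hard running may impair carbohydrate absorption, even in habitual milk drinkers, and sugar left in the intestine keeps water there. Low urine output can thus mean either that water was kept or that it was never absorbed. Intake minus urine credits both as success, which tends to favour the chocolate milk. Counting every exit gives:

Water kept = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses.

The student must therefore add stool measurements to both visits. Weigh runners before and after defecation, with the bladder already empty, and record zero if they pass nothing. Try water fractions from 0.75 to 0.90. Plot each runner's difference between drinks, since a few bouts of diarrhoea can drive the mean. A ranking that flips with the fraction is unresolved.

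Body mass includes fluid still in the gut, so also check plasma osmolality and volume, and ask about evening diarrhoea. Evidence is too sparse to justify a standard deduction or to presume that the chocolate milk does worse.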